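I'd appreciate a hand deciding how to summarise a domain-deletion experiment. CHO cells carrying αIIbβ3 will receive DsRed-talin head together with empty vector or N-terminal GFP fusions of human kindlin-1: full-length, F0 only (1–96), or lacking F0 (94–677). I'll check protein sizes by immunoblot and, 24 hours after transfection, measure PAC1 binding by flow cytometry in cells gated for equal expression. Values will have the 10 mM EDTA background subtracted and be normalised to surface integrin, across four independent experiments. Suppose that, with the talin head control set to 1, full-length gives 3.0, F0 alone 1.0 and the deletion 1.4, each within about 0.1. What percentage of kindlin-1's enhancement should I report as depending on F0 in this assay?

I first need to define the enhancement. Talin head alone gives 1, so full-length kindlin-1 adds 2.0 units and the deletion adds 0.4. Removing F0 therefore loses 1.6 of the 2.0 added units. Dividing by 3.0 instead would wrongly count talin's contribution as part of kindlin's effect.

Before attributing that loss to F0, I wonder about the tag. In the deletion, GFP sits next to F1 and might obstruct the remaining protein. To change the conclusion, it would have to cause much of the loss by itself. But the same tag allows strong activity in the full-length protein, the cut lies at about a domain boundary, and the main integrin-binding site is in F3, at the other end of the sequence. GFP is also replacing a folded domain that already occupied that end. I can't strictly exclude a positional effect, but nothing here suggests one large enough to explain the result, and the residual activity is consistent with a protein that still partly works.

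I also ask whether the deletion could simply be less abundant, or leave less integrin on the surface. Gating for equal expression, checking sizes by immunoblot and normalising to surface integrin address those possibilities, while EDTA subtraction removes nonspecific PAC1 binding. Any remaining mismatch is unlikely to produce a fivefold fall in the added signal.

I would report that about 80% of kindlin-1's enhancement of talin head-driven αIIbβ3 activation depends on F0 in this assay, calculated as (3.0 − 1.4)/(3.0 − 1.0). The stated errors imply roughly five percentage points of uncertainty, which is best obtained by calculating the percentage within each of the four experiments. Since F0 alone gives 1.0, I would describe it as required for most of the enhancement but insufficient on its own.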